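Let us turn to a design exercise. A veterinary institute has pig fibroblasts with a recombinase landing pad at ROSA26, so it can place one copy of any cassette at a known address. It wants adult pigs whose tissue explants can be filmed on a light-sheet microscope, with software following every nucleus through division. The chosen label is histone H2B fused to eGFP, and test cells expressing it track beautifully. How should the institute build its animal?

Most people would drop CAG-H2B-eGFP into the landing pad and trust the safe harbor. But a safe address cannot make a protein harmless. Pigs expressing this fusion strongly from random CAG insertions can pass every cell and newborn check, then become lame, tremulous and ataxic at three to five months. The leading explanation, still unproven, is too much fusion protein. A single copy at ROSA26 might be tolerated, but that is untested, and we know of no safe threshold.

The better supported choice borrows the beta-actin promoter. Use Cas9 to place an internal ribosome entry site and porcine H2B-eGFP between the ACTB stop codon and its native polyadenylation signal. Add no promoter, polyadenylation signal or drug marker. Sort the green fibroblasts, verify both junctions and one unedited allele, and clone uniform colonies without chasing brightness.

You give up about half the light, still see chromosomes clearly, and can raise healthy breeders. Keep them heterozygous, and watch both founders and offspring walk well beyond five months before you expand.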